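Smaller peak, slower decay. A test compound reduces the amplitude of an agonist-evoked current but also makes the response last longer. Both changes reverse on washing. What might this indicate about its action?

This suggests open-channel block with a "foot in the door" action. The compound plugs the pore, reducing the peak, but the channel cannot close until it leaves, so repeated reopenings prolong the response.

The main alternative is an allosteric modulator that reduces opening while slowing desensitization or deactivation.

To distinguish them, compare several concentrations at -60 and +40 mV, using brief and long agonist pulses. Voltage dependence, with inhibition and slowing changing together, favours block, as does a rebound current when agonist and compound are removed together. Effects that separate suggest modulation or two sites, although a neutral blocker may show little voltage dependence.

Preapply the compound and keep solution exchange fast, since a competitive antagonist unbinding during the pulse can also flatten and broaden the response. If doubt remains, look for longer, interrupted bursts in single-channel recordings.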